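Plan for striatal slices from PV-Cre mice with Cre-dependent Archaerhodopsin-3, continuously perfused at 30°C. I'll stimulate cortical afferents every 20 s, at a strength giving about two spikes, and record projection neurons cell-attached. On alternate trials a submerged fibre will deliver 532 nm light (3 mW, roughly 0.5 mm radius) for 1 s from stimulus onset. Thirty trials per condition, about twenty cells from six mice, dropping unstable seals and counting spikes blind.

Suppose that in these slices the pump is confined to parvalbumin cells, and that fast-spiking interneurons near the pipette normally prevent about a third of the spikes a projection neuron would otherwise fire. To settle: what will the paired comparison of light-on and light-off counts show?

Let's start with what the pipette reports: whether one projection neuron crosses threshold. That depends on cortical drive, inhibition and intrinsic excitability, and cell-attached recording leaves the chloride gradient intact. If inhibition removes a third of the spikes and we count two, removing it completely gives us three.

Now imagine there were no pump. Could light alone change the count? Warming can suppress projection neuron firing, which would hide disinhibition. But we are spreading 3 mW over about 0.8 mm², or roughly 4 mW/mm², in a thin, nearly bloodless slice that absorbs little and is continuously perfused. A rough estimate is a tenth of a degree or so, far too little to plausibly cancel a 50% increase. Without the pump, we would expect essentially equal counts.

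Next, do we silence the interneurons strongly and quickly enough? This irradiance should hyperpolarize them usefully, although it will not saturate the pump. The current develops over a few milliseconds, so the earliest feedforward spike may escape. That would cost us little during a stimulus train, but more if we use a single shock, in which case we should start the light a few tens of milliseconds early.

Finally, could proton pumping itself disturb transmission? Prolonged Archaerhodopsin activation can alkalinize terminals and increase spontaneous release, but this mainly matters over tens of seconds to minutes. We illuminate for one second in every forty, leaving ample recovery time, and any rebound firing at light offset comes after the response we want to count.

So we should see more spikes on light-on trials, rising from about two towards three per trial. That is an increase of up to roughly 50%, somewhat less with incomplete silencing, and we can reasonably read it as relief of parvalbumin-cell inhibition.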